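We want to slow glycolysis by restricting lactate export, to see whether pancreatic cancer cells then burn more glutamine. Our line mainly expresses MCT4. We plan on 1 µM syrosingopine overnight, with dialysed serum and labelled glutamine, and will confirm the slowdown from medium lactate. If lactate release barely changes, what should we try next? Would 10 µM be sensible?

Best answer: You would be escalating on a readout that can correct itself. A product held back at its way out becomes more concentrated, which drives it through the remaining routes. Pushing until the readout finally moves may then select for a side effect.

Your lower dose may already halve permeability, with raised internal lactate maintaining efflux. The higher one can acidify the cytoplasm, so you could attribute a pH-driven change in glutamine use to restricted export.

Next, find out whether lactate build-up is offsetting the inhibition. It can in pancreatic lines, but evidence across labs is inconsistent. Measure permeability from the initial intracellular pH rise when cells leave 30 mM lactate, with drug present throughout. Compare it with sustained output over 16 hours, and measure resting intracellular pH at each dose, as a 0.1-unit fall can cut flux by around 20%. If permeability is down and output isn't, your cells compensate, and you should slow glycolysis another way, such as limiting glucose.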